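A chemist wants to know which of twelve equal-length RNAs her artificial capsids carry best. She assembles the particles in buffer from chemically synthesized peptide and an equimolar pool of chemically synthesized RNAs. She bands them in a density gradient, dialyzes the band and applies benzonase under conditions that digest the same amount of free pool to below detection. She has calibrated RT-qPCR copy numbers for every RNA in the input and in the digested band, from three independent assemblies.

Begin with the ways an RNA molecule can reach the final tube. It can be protected by a particle, escape digestion while free, or be protected by something else that bands at the same density. For species i, call these amounts P(i), F(i) and B(i). The measured copy number is their sum:

M(i) = P(i) + F(i) + B(i).

The last term matters when particles are purified from cells. Cellular complexes can travel with shells and plausibly shield RNA, so B can exceed P when the shells hold little. Candidates must then be identified by enrichment over the same gradient position from identically processed, capsid-free cells.

Here both peptide and RNA were made chemically and mixed in buffer. No cellular material ever entered the tube, so there are no cellular complexes to supply B, and there is no reason to prepare a mock cell gradient. The digestion conditions put F below detection. The usual reading therefore holds:

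M(i) ≈ P(i).

The calculation follows in four steps.

1. Correct each copy number for dilution and for the portion assayed, giving totals M(i) for the band and I(i) for the input.
2. Calculate the protected yield, Y(i) = M(i) / I(i). This includes purification losses, so it understates the fraction originally loaded.
3. Divide by the yield of the whole pool to obtain the preference, S(i) = Y(i) / (ΣM / ΣI). Losses shared by all species cancel. With twelve equimolar inputs, this simplifies to S(i) = 12 × M(i) / ΣM.
4. Calculate S separately for each assembly, and report its mean and spread. A value consistently above 1 marks an RNA carried more efficiently than the pool average.

The chemist can treat the resistant RNA as particle-protected cargo and rank the twelve species using the data she already has.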